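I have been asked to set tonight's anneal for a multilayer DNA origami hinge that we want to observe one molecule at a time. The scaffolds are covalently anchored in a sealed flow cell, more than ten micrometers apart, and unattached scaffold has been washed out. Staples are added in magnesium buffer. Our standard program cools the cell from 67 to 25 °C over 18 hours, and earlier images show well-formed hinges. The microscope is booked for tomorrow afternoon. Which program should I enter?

A hasty decision to trim this ramp would risk missing the hinge's folding temperatures in order to solve a problem that this sample cannot have.

I do distrust long anneals when origami folds free in solution. Folding can finish within a few hours in a narrow window, and further warmth appears mainly to produce multimers and aggregates. The likely reason is that finished structures meet and stick together. For a tube of free scaffold, I would locate the window by light scattering, dwell there and cool quickly.

Here, however, every scaffold is fixed to the surface, far beyond the reach of its neighbors, and no free scaffold remains. Finished hinges cannot meet, however long they stay warm. Removing the lower part of the ramp would therefore prevent no multimers. The existing program already gives good hinges and finishes before my booking.

I will enter the standard 18-hour ramp, rinse away excess staples and inspect the hinges as usual. If we later fold this design in solution, I will reconsider the program.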